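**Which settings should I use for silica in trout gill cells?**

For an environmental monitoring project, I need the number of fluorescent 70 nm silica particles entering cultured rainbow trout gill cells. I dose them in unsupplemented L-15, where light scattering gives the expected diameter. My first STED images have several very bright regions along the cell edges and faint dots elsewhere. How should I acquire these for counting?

Most people would turn down the excitation, but that erases the faint single particles. Your bright regions are probably micrometre-sized agglomerates, which silica can form on membranes in protein-free medium. They overload the detector and give watershed segmentation no valleys to cut along. Light scattering samples only the liquid, so it cannot rule them out.

Repeat the exposure with stock freshly diluted into L-15 containing 10% fetal bovine serum. Try 9 × 10¹⁰ particles/mL, about 29 µg/mL at your size, for five hours at the cells' normal temperature. Wash twice and fix. Adsorbed proteins probably help by making the silica less sticky.

These conditions come from lung epithelial cells, so test one gill cell coverslip first. If you see separate spots without large surface patches, collect whole-cell stacks and count objects fully inside the membrane outline. If patches persist, reduce the dose.

Your numbers will describe uptake with serum. If the project requires protein-free exposure to mimic water, uptake may be higher, and you may have to settle for qualitative confocal images.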